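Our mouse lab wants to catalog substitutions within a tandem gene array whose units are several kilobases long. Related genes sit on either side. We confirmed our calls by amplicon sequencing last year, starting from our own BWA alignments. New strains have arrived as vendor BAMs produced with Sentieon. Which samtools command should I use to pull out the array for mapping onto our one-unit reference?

Reads from near-identical genes are divided among them during the first genome alignment, and mapping an extract onto one unit preserves any wrong inclusions and omissions. So begin with samtools collate on the entire BAM, then samtools fastq to recover the pairs. Remap them all to the full mouse genome with last year's exact BWA version, options, and reference, and extract afterward. Sentieon reimplements BWA-MEM, but your validation does not cover the vendor's pipeline. Evidence is sparse and comes from human LPA, so compare both routes on several strains if you hope to skip remapping, and require matching calls.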